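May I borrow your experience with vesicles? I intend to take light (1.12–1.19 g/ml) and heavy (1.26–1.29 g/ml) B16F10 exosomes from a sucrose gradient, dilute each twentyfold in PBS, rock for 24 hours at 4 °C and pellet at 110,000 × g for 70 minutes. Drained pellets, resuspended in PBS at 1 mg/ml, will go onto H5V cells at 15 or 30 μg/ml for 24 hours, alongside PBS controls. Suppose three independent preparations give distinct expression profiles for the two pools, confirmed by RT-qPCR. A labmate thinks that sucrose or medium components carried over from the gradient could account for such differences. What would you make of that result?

Sucrose deserves a calculation because the pools start with different amounts, roughly 1.2 M in the light fractions and 2.2 M in the heavy ones. Twentyfold dilution gives about 60 and 110 mM, and sucrose does not pellet. If leftover liquid makes up a generous tenth of the resuspension, the further 33- to 67-fold dilution onto cells leaves roughly 0.1 to 0.3 mM. Osmotic responses and sucrose-induced lysosomal swelling generally need tens of millimolar, about a hundred times more. Sucrose trapped inside vesicles adds little because their volume is tiny, and the long wash allows time for re-equilibration.

Soluble medium components undergo the same dilution after already being separated on the gradient. Protein aggregates are a fairer concern, since they can reach the heavy fractions and pellet again. However, they would need to be abundant or unusually potent to dominate the response, and nothing described suggests that. They bear mainly on which constituent of a pool is active.

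The remaining handling offers little alternative explanation. Cold rocking, tube walls and pelleting can lose or aggregate some vesicles, but both pools receive the same treatment and are dosed after recovery. PBS makes up only 1.5 to 3% of the culture volume and is covered by the controls.

The result would be good evidence that the light and heavy exosome pools affect H5V gene expression differently at equal protein doses. Carried-over sucrose or soluble medium is a very unlikely cause. Identifying the responsible cargo would be a separate experiment.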